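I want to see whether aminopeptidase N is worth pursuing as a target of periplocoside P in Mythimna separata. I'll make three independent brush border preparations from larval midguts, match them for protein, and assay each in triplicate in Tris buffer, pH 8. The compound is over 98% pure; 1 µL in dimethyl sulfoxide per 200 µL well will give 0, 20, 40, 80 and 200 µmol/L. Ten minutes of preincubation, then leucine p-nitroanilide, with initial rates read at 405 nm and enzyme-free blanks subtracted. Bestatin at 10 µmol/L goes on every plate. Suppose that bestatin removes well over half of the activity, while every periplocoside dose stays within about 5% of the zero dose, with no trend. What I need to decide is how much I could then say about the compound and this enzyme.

Could the dimethyl sulfoxide hide something? One microlitre in 200 is 0.5%, which aminopeptidases generally tolerate well. Provided the zero dose gets the same microlitre, any small effect cancels. To mask inhibition it would have to suppress most of the enzyme, yet I still see plenty of bestatin-sensitive activity.

Next I ask whether the compound is really available. The top dose is 40 nmol per well, against at most a few picomoles of enzyme with micrograms of membrane protein, so the enzyme cannot use it up. A lipophilic glycoside could partly precipitate or enter the membranes at 200 µmol/L, so I'd check for cloudiness. But hiding a potent inhibitor would require losing nearly all of it at every dose, which seems unlikely. Ten minutes is also ample for ordinary reversible binding at these concentrations.

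Substrate competition could soften inhibition too. At roughly one to five times Km, a competitive inhibitor with a Ki of 20 µmol/L would still remove about 60 to 80% of its target's activity at my top dose. Even if aminopeptidase N supplied only half the signal, I'd see a fall of 30% or more, far outside my 5% spread.

So I can say that periplocoside P does not appreciably inhibit brush border aminopeptidase N activity on this substrate at up to a nominal 200 µmol/L, in an assay shown to detect inhibition. That doesn't exclude binding without catalytic effect, a minor isoform or an active metabolite. Without independent evidence for one of those, I'd set this enzyme aside and pursue other targets.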